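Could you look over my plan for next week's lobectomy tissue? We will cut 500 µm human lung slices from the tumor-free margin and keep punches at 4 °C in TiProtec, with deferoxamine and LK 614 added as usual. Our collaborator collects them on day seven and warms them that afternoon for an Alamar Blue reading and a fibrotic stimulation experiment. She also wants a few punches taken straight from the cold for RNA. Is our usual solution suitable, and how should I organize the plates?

A hasty recommendation to remove the iron chelators would give up a possible benefit to solve a problem you do not have. They become a liability when human lung slices spend three to four weeks in the cold and are rewarmed in the same solution. Metabolism can then end up severalfold lower than without them, while live/dead staining shows no difference.

Your punches come out on day seven. Through two weeks, metabolism and fibrotic responsiveness are similar with either formulation, and the chelators appear to keep gene expression closer to fresh tissue before rewarming. That suits your RNA samples, so keep your usual solution.

1. Rest the new slices overnight in culture medium.
2. Cut 4 mm punches and randomize those from each slice among the planned readouts. Collect fresh RNA controls.
3. Measure the donor's baseline on three punches, using Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. Include blanks without tissue.
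4. Freshly add 100 µM deferoxamine and 20 µM LK 614 to TiProtec containing 1% penicillin/streptomycin. Store each punch in 500 µL at 4 °C without changing the solution.
5. On day seven, harvest the RNA punches while they are cold. Warm the others in their storage solution for three hours at 37 °C.
6. Assay three punches as you did at baseline. Percent retained activity is 100 × (stored signal − blank) / (baseline signal − blank).
7. Move the remaining punches into culture medium and start the stimulation, alongside unstimulated controls.

The expression benefit rests on limited evidence, and your fresh RNA controls will show how far your own samples drift. You would need to revisit the recipe if collection slipped beyond day 14.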